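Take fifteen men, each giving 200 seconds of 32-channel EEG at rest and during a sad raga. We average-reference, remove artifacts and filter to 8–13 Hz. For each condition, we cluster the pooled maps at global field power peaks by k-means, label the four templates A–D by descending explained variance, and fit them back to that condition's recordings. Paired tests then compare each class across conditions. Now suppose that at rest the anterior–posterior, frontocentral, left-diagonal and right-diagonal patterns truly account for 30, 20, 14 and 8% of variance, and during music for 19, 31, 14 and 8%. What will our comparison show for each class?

At first sight, we should find that class A falls from 30 to 19% with music, class B rises from 20 to 31%, and C and D stay put. That requires each letter to name the same scalp pattern in both conditions.

However, we cluster the conditions separately and assign letters by rank. This would be harmless if the patterns kept their order, but here the top two trade places. At rest, A is anterior–posterior and B is frontocentral. During music, A is frontocentral and B is anterior–posterior.

Our comparison for A will therefore be 30 against 31%, and for B 20 against 19%, each setting one topography against a different one. C remains left-diagonal at 14% and D right-diagonal at 8%, so both are correctly matched and unchanged. With fifteen men and ordinary variation between them, the one-point differences will probably be nonsignificant. Any comparisons of duration, occurrence or coverage for A and B inherit the same mismatch.

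To recover the real effect, we should match templates across conditions by spatial correlation, ignoring polarity, or derive one set from both conditions and fit it to every recording. Plotting the maps side by side would also expose the swap.

As planned, our analysis will show little or no change in any class, even though the anterior–posterior pattern has lost eleven percentage points and the frontocentral pattern has gained eleven.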